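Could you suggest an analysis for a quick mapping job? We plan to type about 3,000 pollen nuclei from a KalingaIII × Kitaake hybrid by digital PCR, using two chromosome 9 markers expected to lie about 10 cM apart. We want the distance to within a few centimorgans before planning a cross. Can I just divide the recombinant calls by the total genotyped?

You can. False calls matter in rice pollen when an interval is so short that true recombinants also number only a few per thousand. That calls for subtracting the frequency measured in mixed parental pollen.

Your markers should give roughly 100 true recombinants per thousand, so a few false ones would shift the estimate by only tenths of a centimorgan. Error levels differ between labs, so check that your genotype clusters separate cleanly, as you would in any run. Then report 100 × recombinants/genotyped nuclei as your approximate distance in centimorgans.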